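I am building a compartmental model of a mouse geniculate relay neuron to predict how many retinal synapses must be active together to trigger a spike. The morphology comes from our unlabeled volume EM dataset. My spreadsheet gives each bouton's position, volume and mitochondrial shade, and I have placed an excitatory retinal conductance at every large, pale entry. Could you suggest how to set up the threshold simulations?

Verify the connections of each proposed retinal bouton before you simulate anything. Your spreadsheet cannot distinguish retinal terminals from F2 boutons, the dendritic terminals of inhibitory interneurons, which reach similar volumes and sometimes have pale mitochondria. Each mistaken entry puts excitation where the cell receives inhibition.

1. Rebuild the candidate list without a size filter, since retinal boutons can be small. Use adjacent sections to classify mitochondria as pale, ambiguous, dark or absent. Boutons with none remain in the total; check their axons, which generally have dark ones.
2. Reopen the images for all pale and ambiguous entries and inspect their complete surfaces. Reassign to F2 any that receive synapses in addition to making them. This and the next step matter most for your model.
3. Establish where the remainder come from. A parent dendrite with presynaptic sites implies an interneuron, whereas an axon with uniformly pale mitochondria favors the retina. Flag those you cannot follow as unresolved.
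4. Recheck triadic arrangements. An apparent synapse between two retinal boutons probably has an F2 bouton on its receiving side.
5. Calculate the putative retinal fraction, R/N to (R+U)/N, from R supported candidates, U unresolved candidates and N total boutons. Do this per branch order, noting whether dendrites are X-like with triads or Y-like without them, and record how many pale entries became F2.
6. Build one model with retinal conductances at the R sites and another with them at all R+U sites. Treat F2 sites as inhibitory in both. Activate increasing numbers of retinal synapses until each model fires, and report both thresholds. Their spread captures only uncertainty in bouton identity.

Evidence on how often F2 boutons look retinal is sparse and inconsistent across labs, so avoid a blanket discount. Ask a colleague to rate your confirmed interneuron terminals without knowing their identity. Describe any earlier simulations as using putative retinal sites that may include interneuron terminals.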